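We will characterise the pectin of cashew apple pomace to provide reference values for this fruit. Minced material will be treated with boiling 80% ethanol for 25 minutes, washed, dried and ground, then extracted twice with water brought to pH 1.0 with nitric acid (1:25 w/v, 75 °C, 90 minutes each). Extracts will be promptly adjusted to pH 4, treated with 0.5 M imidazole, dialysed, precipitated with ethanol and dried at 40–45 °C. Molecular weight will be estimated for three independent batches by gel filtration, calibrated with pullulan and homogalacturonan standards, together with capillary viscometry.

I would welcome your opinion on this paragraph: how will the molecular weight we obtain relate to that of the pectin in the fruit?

At face value, gel filtration and viscometry on three batches should give a sound molecular weight for the fruit's pectin. However, both measure what survives extraction. Up to three hours at pH 1.0 and 75 °C is enough to strip arabinose-rich side chains and cleave some backbone linkages, especially at rhamnose. Even a few cuts per chain substantially lower molecular weight, and neither prompt adjustment to pH 4 nor replication reverses this.

Your value will therefore very probably underestimate the native size. Report it as the molecular weight of acid-extracted pectin, and add a mild water or chelator extraction and an acid time course before proposing reference values for the fruit.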